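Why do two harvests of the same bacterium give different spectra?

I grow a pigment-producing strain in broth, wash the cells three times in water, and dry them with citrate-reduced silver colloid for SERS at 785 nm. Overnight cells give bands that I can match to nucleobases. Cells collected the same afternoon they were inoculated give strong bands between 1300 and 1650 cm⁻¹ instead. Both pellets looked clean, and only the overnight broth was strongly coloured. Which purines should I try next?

Try the pigment itself first. Washing removes medium, but drying kills most cells and appears to release whatever they held at harvest. A normally secreted compound can therefore dominate washed cells, and its timing need not follow broth colour. In *Pseudomonas aeruginosa*, pyocyanin can dominate in late exponential phase yet be insignificant once the broth is blue-green.

Start cultures at optical density 0.15 and harvest at roughly 3, 6 and 24 hours, in triplicate on three days. Adjust every harvest to optical density 0.3 and confirm by plating, since cell loading can change the band pattern. Compare whole spectra with pigment and nucleobase standards on your own colloid. Pyocyanin is commonly quoted near 1350, 1560 and 1600 cm⁻¹.

Also measure blank colloid, sterile medium, the filtered final wash, and supernatant from cells mixed with colloid but never dried. Bands found only with dried cells support release during drying.

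The evidence is limited and the pigment's intracellular origin is inferred, so establish the timing for your own strain.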